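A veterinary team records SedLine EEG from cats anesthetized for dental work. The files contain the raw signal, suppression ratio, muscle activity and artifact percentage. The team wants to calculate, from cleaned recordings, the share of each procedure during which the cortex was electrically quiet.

Start with the signal. Very deep anesthesia produces nearly flat stretches between bursts. In dogs, SedLine sometimes flags these without any movement, perhaps because background noise dominates, though that is untested.

Let s be the suppressed fraction of time, f the share of suppressed time flagged, and m the share of other time flagged. The flagged fraction is then A = sf + (1 − s)m. Deleting it leaves an apparent suppressed fraction of s(1 − f)/(1 − A).

Two things follow. Whenever f exceeds m, cleaning understates suppression. Whenever both are small, artifact stays low however large s becomes.

Nor can f be assumed. Canine artifact at peak suppression tends to average well above the waking level with sevoflurane and below it with isoflurane or propofol. This contrast is unexplained, weakly established and possibly different in cats.

Therefore measure suppression directly. Read the raw signal beside the suppression ratio and muscle activity, counting nearly flat periods with quiet muscles and acceptable impedance, flagged or not. Calculate 100 × suppressed time / total time for each cat, then repeat without flagged periods to see what cleaning would cost.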